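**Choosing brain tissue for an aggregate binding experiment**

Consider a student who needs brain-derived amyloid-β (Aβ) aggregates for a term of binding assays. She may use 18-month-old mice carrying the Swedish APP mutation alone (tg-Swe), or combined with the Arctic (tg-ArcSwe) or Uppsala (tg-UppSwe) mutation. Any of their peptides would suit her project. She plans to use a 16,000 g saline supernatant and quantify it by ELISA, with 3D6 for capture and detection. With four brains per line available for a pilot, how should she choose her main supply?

She should start with tg-UppSwe, although its total Aβ would suggest otherwise. At 18 months this line has much less Aβ than the other two, mainly because it deposits little Aβ1-40. Nevertheless, it gives the most 3D6-3D6 signal in a 16,000 g supernatant. After 100,000 g it gives the least. A ranking is therefore useful only when its buffer, spin and antibody pair match the planned experiment.

The pilot proceeds as follows.

1. Bead-homogenise each cerebrum at 1:5 tissue to Tris-buffered saline. Prepare wild-type brain alongside as a blank.
2. Spin for one hour at 16,000 g and 4 °C, and collect the supernatant.
3. Mix and divide each supernatant. Spin half at 100,000 g and keep half cold in a matching tube, so that the spin is the only difference.
4. Assay both in dilution series, subtract the blank and correct for dilution.
5. Rank the lines in the intended fraction, counting differences within animal-to-animal scatter as ties.

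The gap between the halves shows how much signal sediments, but not where it comes from. Homogenisation may release diffuse plaque material that pellets only at the higher speed, though this idea is untested. The Uppsala peptide might instead form large assemblies outside plaques. Diffuse plaques are consequently no established guide to picking other tissue.

When much of the signal sediments, it should not be described as small oligomers. Sensible precautions are to mix the extract while dispensing and to avoid further clarification. The spin should always be reported.

The reversal is known for these lines at this age, with this extraction and assay. Other ages, models, antibody pairs or gentler homogenisation need their own comparison. Had the student needed aggregates that stay soluble at 100,000 g, tg-ArcSwe or tg-Swe would have been right. For her 16,000 g extract, she should plan on tg-UppSwe.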